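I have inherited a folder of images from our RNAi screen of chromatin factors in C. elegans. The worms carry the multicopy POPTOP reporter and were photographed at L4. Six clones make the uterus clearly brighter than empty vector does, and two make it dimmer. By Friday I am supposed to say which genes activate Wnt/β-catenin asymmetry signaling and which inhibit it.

I can't sort these by brightness. In this tissue POPTOP can rise with nuclear POP-1, and losing the activator LIT-1 raises it two- to threefold. I'll record only "raises" or "lowers," then image uterine GFP::POP-1 and count seam cells after treating mothers. A bright hit with excess nuclear POP-1 and fewer than the usual 16 cells per side may actually promote signaling. Uncorroborated hits stay unclassified. Results differ between labs, so I'll first check our reporter's direction in temperature-sensitive lit-1 mutants and controls, both warmed for the final day.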